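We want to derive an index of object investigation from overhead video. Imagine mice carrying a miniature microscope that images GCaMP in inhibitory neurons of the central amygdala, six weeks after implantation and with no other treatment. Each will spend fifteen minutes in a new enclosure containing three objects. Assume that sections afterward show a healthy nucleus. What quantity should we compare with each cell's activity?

Use the ordinary fraction of time spent investigating. Each frame records either investigation or something else, so n investigating frames out of N give the index n/N. Reading this as exploration assumes that the remaining frames contain normal behavior. That assumption breaks down in males made epileptic by bilateral diphtheria toxin A ablation of these neurons, since seizures and recovery can add to N without adding to n. Imaging leaves the cells alive and active, and the nucleus here is healthy, so no correction is needed. Compute n/N in each time bin and compare it with each cell's fluorescence.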